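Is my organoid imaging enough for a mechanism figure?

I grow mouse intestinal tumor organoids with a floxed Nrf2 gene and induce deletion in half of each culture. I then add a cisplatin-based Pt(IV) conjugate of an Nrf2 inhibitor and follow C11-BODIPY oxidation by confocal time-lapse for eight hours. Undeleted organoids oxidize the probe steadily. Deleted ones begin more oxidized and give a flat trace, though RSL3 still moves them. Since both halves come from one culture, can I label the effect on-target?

Pairing controls for genetic background, but it doesn't guarantee equal exposure to active drug. Your conjugate has to be reduced before either payload comes off. Deleting Nrf2 can lower SLC7A11, and restricted cystine import can slow that reduction. This could give you both the oxidized starting point and the flat trace. RSL3 merely shows that the probe isn't saturated.

Here is what I would do.

1. Image both halves with vehicle, conjugate, cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin bypasses reduction, so if it works in deleted organoids where the conjugate fails, suspect uptake or activation. An inhibitor-free Pt(IV) won't serve, as it needs reducing too.

2. Show starting ratios beside fold changes. Assay absolute glutathione in treated and untreated wells of each genotype, with depletion calculated as 1 − treated/vehicle. This is only background, because protein cysteines can reduce Pt(IV) in living cells.

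3. Put most of your effort into uptake and release. Recover organoids from the matrix, wash them, and measure total platinum by ICP-MS. Quantify intact conjugate and liberated inhibitor by LC-MS, since platinum totals show accumulation alone. Harvest at several times, including well after your movie ends, as activation may just be late.

4. Add Nrf2-overexpressing organoids to probe the target without depriving the drug of reductants. A smaller but surviving response suggests partial dependence.

Step 3 gives the verdict. Less release from the same amount of platinum means deletion has hindered activation. Matching uptake and release, together with your RSL3 result, supports an on-target effect. If the inhibitor alone lowers Nrf2 targets without oxidizing the probe, call it a possible platinum sensitizer.

Published findings on Pt(IV) reduction are mixed, so your compound may be unaffected. You can test its need for glutathione by repeating step 3 in undeleted organoids given buthionine sulfoximine. For now, label the figure "No response detected after Nrf2 deletion."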